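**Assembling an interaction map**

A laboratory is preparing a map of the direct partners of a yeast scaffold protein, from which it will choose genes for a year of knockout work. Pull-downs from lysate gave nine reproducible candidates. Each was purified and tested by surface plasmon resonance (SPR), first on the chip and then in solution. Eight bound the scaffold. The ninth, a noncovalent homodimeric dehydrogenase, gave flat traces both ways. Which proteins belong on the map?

Include the eight, and retest the ninth as a monomer. Lysate can supply free subunits, whereas purified dimers bury their interface in either orientation. Amine-couple the dehydrogenase sparsely, then apply 10 mM glycine for 30–60 seconds, stepping from pH 3 toward 2 only as needed. Confirm in running buffer that the immobilized signal has halved, and reinject the scaffold. Specific, concentration-dependent binding earns a place on the map, labeled "monomer." A negative justifies exclusion only after halving. Evidence for such partners is limited, so check that unrelated proteins do not stick.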